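Anyone assaying an iron-dependent enzyme would suppose that a little extra iron can only help. But when the enzyme makes a ring containing two linked oxygen atoms, the supplement can leave a rearranged molecule of equal mass instead, probably because unbound iron opens the link. An ingredient added for one purpose has rewritten the result.

That hazard extends to any measurement with chemistry in its preparation, including a test of shelf life.

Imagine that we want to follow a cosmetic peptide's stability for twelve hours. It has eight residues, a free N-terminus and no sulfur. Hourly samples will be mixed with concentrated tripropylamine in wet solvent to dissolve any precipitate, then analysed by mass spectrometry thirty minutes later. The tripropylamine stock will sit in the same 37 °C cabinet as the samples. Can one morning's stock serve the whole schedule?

Again a supporting ingredient gets a chance to react before anything is identified. Such reactions drain the original substance into new forms. With the base in the iron's position and the peptide's amino end as the fragile feature, we would see losses that storage never caused. There is a further twist, because this additive changes with time and could fake a trend.

Tripropylamine can contain propionaldehyde even when newly purchased or distilled, and that impurity adds 40 Da to peptide N-termini. Its relatives trimethylamine and triethylamine add 12 and 26. In a warm, wet stock, the aldehyde can roughly double over twelve hours.

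So prepare a fresh portion for each sample. Mix in n-propylamine, a primary amine that mops up aldehyde, at 7–9 molecules per hundred of tripropylamine, and schedule 20 minutes at room temperature before use. At the first and last time points, put newly dissolved peptide through the procedure too. Neither control should show the +40 peak.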